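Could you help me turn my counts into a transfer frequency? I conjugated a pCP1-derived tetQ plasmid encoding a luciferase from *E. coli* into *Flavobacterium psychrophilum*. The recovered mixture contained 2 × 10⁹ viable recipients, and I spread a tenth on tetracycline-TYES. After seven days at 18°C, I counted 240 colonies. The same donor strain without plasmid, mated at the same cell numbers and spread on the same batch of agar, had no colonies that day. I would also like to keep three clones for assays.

A colony count measures transfer only when recipients lacking the plasmid cannot grow on the plate. With *F. psychrophilum* on tetracycline-TYES, that condition sometimes fails, and hundreds of recipient colonies appear by days 6–7 even with a plasmid-free donor. That is when changing to a gentamicin marker pays off. Your matched mating without plasmid was still blank on day seven, so your selection is holding. Keep tetQ and proceed normally.

1. Restreak a random handful of colonies on tetracycline, with the parent strain alongside.
2. Confirm the plasmid by extraction from the purified isolates, as you would for any new strain.
3. Multiply the colony count by the fraction confirmed, then divide by the number of recipients plated. If all your picks confirm, the result is 240 / (0.1 × 2 × 10⁹), or 1.2 × 10⁻⁶ transconjugants per recipient.
4. Freeze three confirmed clones and begin your luciferase assays.

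Report the medium, incubation time and blank control with the frequency. You have no reason to rebuild the vector.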